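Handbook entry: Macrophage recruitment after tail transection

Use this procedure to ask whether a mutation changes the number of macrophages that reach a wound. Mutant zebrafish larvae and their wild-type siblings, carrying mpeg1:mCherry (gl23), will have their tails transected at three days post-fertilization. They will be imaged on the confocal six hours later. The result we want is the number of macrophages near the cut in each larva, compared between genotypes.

1. Breed the green neutrophil reporter mpx:GFP (i114) into the experiment, and select larvae carrying both transgenes. This is the step that matters most, even though the question concerns only macrophages. The red reporter also labels some neutrophils, so counting every red cell gives too many macrophages. At six hours, expect about one in seven of all labeled wound cells to show both colors.

2. Keep some siblings that carry each transgene alone. Use them to set thresholds and check bleed-through, so that light leaking between channels is not mistaken for a second label.

3. Collect red and green stacks through the full thickness of the tail. You will need the depth information to distinguish one cell from two lying on top of each other.

4. Count from the end of the caudal vascular loop to the wound edge in every larva. Fixed landmarks keep the genotypes comparable.

5. Work through individual slices, marking cells as red-only (R), green-only (G) or double-positive (D). Assign D only when both colors evenly fill the same outline. Score overlapping cells separately, and leave a red cell in R if its green is confined to inclusions, since a macrophage can contain engulfed material.

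6. Put the D cells with the neutrophils. They move like neutrophils, and blocking the chemokine receptors that recruit neutrophils reduces their numbers at the wound while sparing macrophages. Their second color does not come from eating other cells.

7. For each genotype, record the double-positive fraction, D/(R + G + D), and the relative overcount that red alone would give, D/R. Do both genotypes, because a mutation affecting neutrophils could shift the red total without changing macrophage numbers.

8. Report macrophages as R and neutrophils as G + D for every larva. Decide whether the mutation alters macrophage recruitment by comparing R between mutants and siblings.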